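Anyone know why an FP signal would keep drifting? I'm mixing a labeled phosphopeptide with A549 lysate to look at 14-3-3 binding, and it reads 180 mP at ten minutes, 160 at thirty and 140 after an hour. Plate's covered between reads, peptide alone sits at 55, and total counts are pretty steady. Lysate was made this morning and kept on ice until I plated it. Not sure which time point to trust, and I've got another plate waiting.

My best bet is that phosphatases in the lysate are dephosphorylating your peptide, so 14-3-3 lets go of it. That lowers polarization without changing total counts. I wouldn't trust any of the time points quantitatively, although ten minutes is the least affected. Hold the second plate until you've added inhibitors.

These are the causes I'd consider, in order:

1. Dephosphorylation is likeliest, even in fresh lysate, because the enzymes speed up once off ice. Add a serine/threonine phosphatase inhibitor cocktail, or 10 mM sodium fluoride plus 1 µM microcystin-LR, ten minutes before the peptide. Orthovanadate alone won't cover it. Go easy on phosphate, pyrophosphate and glycerophosphate, which can compete for the 14-3-3 pocket.
2. Proteolysis would look the same, since it releases small fluorescent fragments. Add a protease inhibitor cocktail, plus bestatin if the peptide has a free N terminus.
3. Warming from ice lowers polarization, but is unlikely to explain a continuing fall between 30 and 60 minutes. Let the lysate reach reader temperature before adding peptide.

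To tell them apart, run duplicate wells with no inhibitors, phosphatase inhibitors, protease inhibitors and both, reading every five minutes for half an hour. Whichever treatment flattens the trace identifies the cause. Include wells with both inhibitors plus a competitor, such as 10 to 50 µM R18 or unlabeled phosphopeptide. That gives your true baseline, which in lysate may be well above 55 mP.

If you can't spare the time, put both sets of inhibitors in the waiting plate and use the point where consecutive reads agree within about 5 mP. If it already contains peptide mixed with lysate, set it up again, since inhibitors won't restore damaged tracer.

Should the drift persist, dilute the lysate as far as the signal allows, or switch to labeled R18, which binds 14-3-3 without needing phosphorylation.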